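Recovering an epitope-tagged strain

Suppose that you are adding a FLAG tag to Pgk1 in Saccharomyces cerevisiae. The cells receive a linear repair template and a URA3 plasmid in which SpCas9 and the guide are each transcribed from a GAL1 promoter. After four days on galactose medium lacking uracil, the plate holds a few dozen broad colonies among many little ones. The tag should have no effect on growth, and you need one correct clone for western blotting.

Choose the little colonies. Two copies of GAL1 on one plasmid can recombine, which probably discards part of the editing machinery while preserving URA3. Such cells grow freely and tend to form large, unedited colonies. Cells with an intact plasmid bear the cost of making Cas9 and repairing the break, so even a harmless tag is more often found in a small colony.

Allow four to five days at 30°C, and pick from uncrowded areas, noting each colony's size before restreaking. Test eight to twelve by PCR with primers outside the template's homology arms, and sequence the clean positives. The fraction edited, p, sets the scale of further screening: ln(0.05)/ln(1 − p) colonies, rounded up, give a 95% chance of at least one success. If half are edited, five will do.

The advantage of small colonies must be measured for each new vector, so genotype several large ones as well. Finally, remove the plasmid and compare growth with the parent. Lasting slowness suggests a petite mutation or a harmful tag.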